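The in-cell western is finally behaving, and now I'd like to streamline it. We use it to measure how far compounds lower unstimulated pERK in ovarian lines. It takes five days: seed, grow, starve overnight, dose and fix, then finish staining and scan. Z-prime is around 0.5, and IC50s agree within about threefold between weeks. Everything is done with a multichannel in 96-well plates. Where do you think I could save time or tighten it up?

The easiest day to save is the growth day. Seed about 1.5 to 2 times as many cells in the morning, let them attach for six to eight hours, and starve that evening, aiming for 70 to 80% confluence at dosing. Slow-attaching lines may still need overnight.

I'd also test whether starvation helps. You're measuring a fall in basal pERK, so it may be shrinking your window. Compare your current routine with denser seeding, both starved and unstarved, using a reference inhibitor curve. Serum can shift IC50s through protein binding, so bridge with a few known compounds before switching.

For consistency, add compounds as 5x or 10x stocks into the existing medium, since a medium change perturbs ERK and removes secreted ligands. Match DMSO, keep plates warm, and fix by adding concentrated formaldehyde to 4% final, in the same order and at the same pace as dosing. Single-use compound plates and a fixed interval since passage should reduce weekly drift.

Let freshly seeded plates sit at room temperature for 20 to 30 minutes to reduce edge effects. Include eight vehicle and eight 1 µM trametinib wells, and add a cell stain with the secondary for normalization. Trying the primary for two hours at room temperature could save another day. Keep changes that hold Z-prime at 0.5 or better over three runs.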